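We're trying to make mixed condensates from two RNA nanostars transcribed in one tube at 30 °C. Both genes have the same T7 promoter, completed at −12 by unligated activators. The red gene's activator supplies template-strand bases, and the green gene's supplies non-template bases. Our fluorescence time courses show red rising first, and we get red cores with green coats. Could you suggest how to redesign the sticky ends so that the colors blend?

Fix the timing before touching the sticky ends. Green's promoter has a non-template nick, which can roughly double response time, while red's template nick allows nearly intact speed. Red may simply be condensing before enough green exists.

Rebuild green with an unbroken non-template strand, end its template strand at −12, and let the activator supply the remaining template bases. Extra polymerase would accelerate both genes and leave the imbalance. The penalty is only roughly known, so confirm that the colors now rise together. Revisit the sticky ends only if layering persists.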